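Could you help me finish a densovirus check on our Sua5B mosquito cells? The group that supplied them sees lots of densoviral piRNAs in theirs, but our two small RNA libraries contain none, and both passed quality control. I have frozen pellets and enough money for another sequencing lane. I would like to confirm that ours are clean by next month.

Viral piRNAs arise when cells process viral transcripts, and an infected stock can fail to make them even while its sister stock makes many. Nobody knows how commonly, so your status is undetermined. Skip the lane, which cannot find unmade RNAs.

Instead, extract total RNA from a pellet, treat it with DNase, and make random-primed cDNA. Amplify two densoviral regions plus a ribosomal protein gene, alongside positive, water and no-reverse-transcriptase controls. Check another pellet's DNA by PCR. Believe a confirmed positive over both libraries, and report "virus not detected" only if these tests are negative with working controls.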